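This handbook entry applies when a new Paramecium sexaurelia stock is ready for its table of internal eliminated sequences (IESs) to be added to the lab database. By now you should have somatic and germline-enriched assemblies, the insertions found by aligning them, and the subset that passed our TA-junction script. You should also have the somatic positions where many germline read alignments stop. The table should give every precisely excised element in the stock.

1. Reopen failed insertions and reassemble read-only sites, because two almost touching IESs align as one insertion and fail together.
2. Find two somatic TAs separated by one or a few bases, then find that stretch inside the germline segment. It marks the possible divide.
3. Enter two IESs only if both are TA-bounded, both reach about 26 bp, and deleting both gives the exact somatic sequence, since the spacer must survive.
4. Check reads across the spacer and outer junctions, because this unbenchmarked test can match by chance.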